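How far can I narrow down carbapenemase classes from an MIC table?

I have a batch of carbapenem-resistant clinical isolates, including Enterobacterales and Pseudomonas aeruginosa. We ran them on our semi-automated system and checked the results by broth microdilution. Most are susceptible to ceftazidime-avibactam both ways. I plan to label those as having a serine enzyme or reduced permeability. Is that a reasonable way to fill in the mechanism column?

**Best answer:** Keep metallo-β-lactamases on the list for every species. They need zinc, and standard media apparently supply too little for some active producers to show resistance, so both your methods can miss them together. How often carriers test susceptible varies between collections.

Run PCR or a lateral flow assay covering NDM, VIM and IMP on every isolate. For positives, tell the clinicians that the susceptible result is unreliable. Before blaming zinc, check activity by carbapenem inactivation with and without EDTA, because some susceptible carriers simply have a broken gene.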